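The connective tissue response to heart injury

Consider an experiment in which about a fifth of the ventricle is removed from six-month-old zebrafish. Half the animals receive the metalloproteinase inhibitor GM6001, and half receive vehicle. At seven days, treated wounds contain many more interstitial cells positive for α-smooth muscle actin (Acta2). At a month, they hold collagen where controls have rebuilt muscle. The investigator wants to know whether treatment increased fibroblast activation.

Identify fibroblasts independently of Acta2, and assess their activation by their abundance and their expression of postnb and fn1a/b. In resected zebrafish hearts, fibroblasts induce these genes with no detectable rise in acta2. Moreover, the additional Acta2+ cells seen with GM6001 lack a col1a2 fibroblast reporter. Following the mammalian convention could thus assign essentially the entire increase to the wrong cell type, an error that the later scar makes easy to believe.

Begin with col1a2 or tcf21 reporter fish. Collect uninjured hearts, together with vehicle and treated hearts at three and seven days. Stain for Acta2 and nuclei, and include an endothelial marker such as fli1a. This matters because endocardium also transcribes col1a2 and pdgfra. Endothelial cells form nearly half the uninjured ventricle, whereas fibroblasts and epicardium, which share tcf21, form only 1–2%.

Check that vascular smooth muscle stains for Acta2, then leave vessel-associated Acta2+ cells out of the count. Classify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative, and calculate:

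Fibroblast share = double-positive / (double-positive + Acta2-only).

Expect a share close to zero, but follow your counts. Because reporters can miss cells, confirm absent overlap with a second marker or lineage tracing. Then answer the activation question by comparing fibroblast abundance, and postnb and fn1a/b within fibroblasts, across the groups.

If co-labelling is impossible, report "more interstitial Acta2+ cells of undetermined identity". Add that such cells have lacked a fibroblast reporter in this model and do not demonstrate activation. Do not call them "myofibroblast-like" or credit them with contraction or scarring. An endocardial origin is plausible but unproven.

The co-staining evidence covers one reporter, one nonspecific inhibitor and the first week. Retest the overlap for cryoinjury, later stages or other regeneration failures. Fibroblasts may still help build the scar without Acta2.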